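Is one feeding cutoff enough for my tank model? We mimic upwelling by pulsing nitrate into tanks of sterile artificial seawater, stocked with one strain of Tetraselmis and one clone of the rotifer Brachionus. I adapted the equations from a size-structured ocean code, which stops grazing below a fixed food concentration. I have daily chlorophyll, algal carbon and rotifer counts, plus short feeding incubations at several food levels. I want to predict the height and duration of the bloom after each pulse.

Your tanks hold one alga and one grazer, and that makes a single fitted cutoff a sensible choice.

A common cutoff causes trouble when grazers of very different sizes feed on competing phytoplankton. It can protect the smallest cells, which are already best at taking up nutrients, so the model gives believable chlorophyll made of the wrong organisms. That is when thresholds should rise with grazer volume. You have no competing algae to rank wrongly, and a volume rule applied to your one grazer class would just return one number. Your incubations can supply that number more directly.

Go ahead with the ordinary fit.

1. Convert algae and rotifers to the same carbon units, such as mmol C/m³. Use your paired measurements to see whether carbon per unit chlorophyll shifts after a pulse.
2. Calculate ingestion per unit rotifer carbon in each incubation, correcting for algal growth with rotifer-free bottles.
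3. With algal carbon P and cutoff T, define X = max(P − T, 0). Fit ingestion as gmax·X/(X + k), estimating the maximum rate gmax, the half-saturation constant k and T. If your code includes a smoothing factor, keep it in the fit so that the parameters transfer.
4. Examine the uncertainty in T. If it cannot be distinguished from zero, add incubations at low food or carry that range into the forecast.
5. Estimate algal growth and nitrate uptake without rotifers. Then fit rotifer growth efficiency and mortality to part of the tank record.
6. Predict a pulse that you left out of the fitting, and compare peak algal carbon, bloom duration and rotifer abundance with the measurements.

If those agree to within the scatter among your tanks, use the model. Chlorophyll is a useful check here, once converted to carbon, because all of it belongs to the same alga.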